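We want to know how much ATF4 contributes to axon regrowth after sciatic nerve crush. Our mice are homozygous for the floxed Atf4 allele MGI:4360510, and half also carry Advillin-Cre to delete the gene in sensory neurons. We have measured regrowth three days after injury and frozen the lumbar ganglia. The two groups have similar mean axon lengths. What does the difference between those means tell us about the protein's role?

Let r be the fraction of normal ATF4 retained without Cre. Deletion takes expression from r to zero, so the comparison captures ATF4's full contribution only if r is near one. This allele's cassette reportedly disrupts the first splice donor, making r about zero. The groups would then match whatever ATF4 does.

That evidence comes from one colony, so sequence your insertion junctions and blot injured ganglia, including wild-type littermates. After background subtraction and loading normalization, r = Cre-negative homozygote signal / wild-type signal. If r is near zero, switch to a validated allele.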